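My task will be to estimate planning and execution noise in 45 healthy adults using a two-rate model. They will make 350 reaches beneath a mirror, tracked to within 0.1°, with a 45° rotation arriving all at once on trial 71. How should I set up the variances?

Tracker error is the obvious worry, but 0.1° is tiny against reach scatter. More serious is that I must choose a structure, and if I impose the wrong one, the remaining parameters will warp to suit it. Memory researchers meet this when they preset how many spots in an image attract recalled dots, and get misplaced spots back.

My equivalent would be declaring planning noise constant. It probably grows with the fast state's magnitude, so I would blame execution too much and planning too little.

I'll therefore let fast planning variance be s² + κ²x_f², where x_f is the fast state, and test it against constant noise and error-dependent execution noise. AIC may be nearly tied. For a clearer answer, I'll subtract each noise-free trajectory, compute lag-one autocovariance in 21-trial windows, and compare the group average with simulations. If it rises after the rotation as scaling predicts, instead of falling as execution noise predicts, I'll keep the scaling term.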